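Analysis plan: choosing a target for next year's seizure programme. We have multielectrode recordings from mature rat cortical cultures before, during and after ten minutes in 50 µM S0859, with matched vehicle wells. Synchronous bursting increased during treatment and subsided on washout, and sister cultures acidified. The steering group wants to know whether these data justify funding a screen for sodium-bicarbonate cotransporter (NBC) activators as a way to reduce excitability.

The recommendation depends on why bursting rose. At 50 µM, S0859 can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic currents, which should itself promote bursts. Vehicle, washout and acidification cannot exclude this. Evidence for the block is limited, so we will check our own cultures.

1. We will apply focal 30 µM isoguvacine in tetrodotoxin before, during and after the same ten-minute exposure.
2. Using whole-cell recordings at several voltages, with defined chloride and strongly buffered pH, we will fit I = g(V − E_GABA) and compare the blocked fraction, 1 − g_drug/g_baseline, with vehicle rundown.
3. If conductance falls, we will match that loss with gabazine and record bursting. A similar increase would make receptor inhibition a sufficient explanation.
4. We will knock down the candidate NBC, confirm slower pH recovery, and measure bursting and GABA-A conductance.

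We will recommend the screen only if knockdown increases bursting with that conductance preserved. Meanwhile, the steering group will be told that S0859 increases bursting and that receptor and transporter inhibition remain undistinguished.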